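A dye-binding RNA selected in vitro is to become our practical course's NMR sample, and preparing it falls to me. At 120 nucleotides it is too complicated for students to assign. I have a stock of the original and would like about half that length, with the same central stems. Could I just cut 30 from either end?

Keeping the stems' sequence doesn't guarantee their pairing. That same cut disrupts the core of mouse AS-Uchl1 SINE B2 RNA without magnesium, although extra 3′ shortening rescues it, and one nucleotide too many produces foreign peaks. Should ours behave similarly, students would assign the wrong fold.

I'll record imino spectra, which fingerprint base pairs, for original and fragment under matching conditions. Lost central peaks or new ones will send me on to other boundaries, one end at a time, including shorter ones. The class gets a fragment whose NOESY agrees with the original's.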